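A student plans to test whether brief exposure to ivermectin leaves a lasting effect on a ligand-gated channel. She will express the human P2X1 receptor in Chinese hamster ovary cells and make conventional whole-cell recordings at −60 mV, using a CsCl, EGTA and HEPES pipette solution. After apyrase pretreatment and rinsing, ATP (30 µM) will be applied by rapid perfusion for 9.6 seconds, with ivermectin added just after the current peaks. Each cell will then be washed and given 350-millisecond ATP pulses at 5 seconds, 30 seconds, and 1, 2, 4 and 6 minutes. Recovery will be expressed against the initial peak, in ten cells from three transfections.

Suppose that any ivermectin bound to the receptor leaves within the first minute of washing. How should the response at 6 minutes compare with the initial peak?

The response at 6 minutes will probably remain well below the initial peak, even though the ivermectin has gone.

P2X1 desensitises within about a second, and 9.6 seconds of near-saturating ATP will desensitise essentially all the receptors. Recovery takes minutes even in intact cells, and activated receptors can be internalised. Could six minutes of washing nevertheless be enough? That would require the cell's recovery machinery to remain intact, but conventional whole-cell recording replaces the cytosol with a solution containing no ATP, GTP or other supporting factors. P2X1 runs down markedly under these conditions. Each 350-millisecond test pulse also desensitises much of what has recovered, so the final response reflects only about two minutes of uninterrupted recovery. Apyrase protects the initial response from ambient ATP but does not prevent these later losses.

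A small final response would therefore not demonstrate lasting inhibition by ivermectin. She should compare it with interleaved vehicle-treated cells given the identical protocol, preferably using perforated patches and one recovery interval per cell, so that the controls recover enough to reveal a drug effect.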